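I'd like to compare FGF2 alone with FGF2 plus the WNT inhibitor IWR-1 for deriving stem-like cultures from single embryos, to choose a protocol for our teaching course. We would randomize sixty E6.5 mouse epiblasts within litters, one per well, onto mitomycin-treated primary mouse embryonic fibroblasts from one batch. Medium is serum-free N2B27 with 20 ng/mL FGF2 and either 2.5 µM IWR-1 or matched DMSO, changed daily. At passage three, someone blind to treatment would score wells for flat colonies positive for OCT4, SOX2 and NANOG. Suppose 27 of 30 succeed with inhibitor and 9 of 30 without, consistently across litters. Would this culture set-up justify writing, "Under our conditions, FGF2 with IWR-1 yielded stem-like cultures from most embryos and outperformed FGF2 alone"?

The proposed sentence compares two protocols under stated conditions, so the question is whether anything between dissection and scoring could produce this difference without a real advantage in deriving cultures.

Embryos at E6.5 vary in stage and in how cleanly they dissect, but randomization within litters spreads that variation across the arms. One epiblast per well makes each outcome a separate derivation, and consistency across litters excludes a single favourable litter as the explanation.

Once plated, the epiblasts encounter more than the listed medium. Fibroblasts supply matrix, activin-like signals and possibly WNTs, and IWR-1 could act partly through them. That would undermine a claim that FGF2 and IWR-1 suffice without feeders, or that the drug acts directly on the epiblast. Here, however, both arms share one feeder batch, and the feeders are part of "our conditions". In context, "FGF2 alone" plainly means the same culture without inhibitor, with the solvent matched.

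Over three passages, the cells could self-renew, differentiate or die, and I considered whether something else could be scored as success. Mitomycin-treated feeders cannot expand into triple-positive colonies. Epiblast that merely lingered would be diluted by passaging and would be expected to lose these markers as it differentiated. Neural derivatives may retain SOX2, but would not ordinarily retain OCT4 and NANOG as well. Flat colonies carrying all three therefore merit "stem-like", which makes no promise of demonstrated potency or indefinite renewal. Blind scoring protects the borderline calls.

IWR-1 might help by suppressing differentiation, improving survival or making colonies easier to passage. Any of these would be a real benefit for a teaching course, and the sentence does not choose among them.

That leaves sampling error. Success in 27 of 30 is 90%, with a 95% interval of roughly 74% to 97%, comfortably supporting "most". The advantage over 9 of 30 is 60 percentage points, with an interval of roughly 40 to 80, far beyond plausible chance variation.

If the results come out as supposed, the set-up justifies the sentence as written. I recommend running the comparison as planned and, on those numbers, adopting FGF2 with IWR-1 for the course.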